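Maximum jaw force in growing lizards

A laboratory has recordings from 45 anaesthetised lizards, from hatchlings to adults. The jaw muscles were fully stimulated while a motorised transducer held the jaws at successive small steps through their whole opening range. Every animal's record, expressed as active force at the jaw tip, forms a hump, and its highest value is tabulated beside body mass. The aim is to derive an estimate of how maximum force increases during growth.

Let an animal of mass m have peak force P = a × m^b. At opening angle θ, muscle length and jaw leverage permit only a fraction f(θ, m) of that peak, so the recorded force is

F = a × m^b × f(θ, m).

Taking logarithms gives

log F = log a + b log m + log f.

The fitted slope therefore equals b plus the slope of log f against log m.

That extra term matters when the apparatus holds different sizes at different fractions of their peak. Its sign cannot be read from opening angles alone, because the optimum may itself move with size. With one angle per animal, we would have to estimate the optimum by size class and divide each force by f.

Here, however, each tabulated value is the top of that lizard's own curve. Thus f is effectively 1 for every animal, log f is zero, and the extra term vanishes even if hatchlings and adults peak at different angles.

Regress log tabulated force on log mass as usual, and report the slope and its confidence interval as the estimate of b.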